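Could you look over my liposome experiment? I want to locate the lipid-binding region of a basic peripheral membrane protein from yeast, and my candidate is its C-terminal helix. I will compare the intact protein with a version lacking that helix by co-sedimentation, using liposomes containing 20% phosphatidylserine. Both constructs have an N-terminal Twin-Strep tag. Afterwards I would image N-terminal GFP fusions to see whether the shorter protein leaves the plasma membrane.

The most useful change is to compare untagged proteins. In at least one basic DNA-binding enzyme, a shared N-terminal tag weakens only the truncation, inflating the missing domain's importance on short DNA. Untagged, that truncation is the weaker binder only on longer DNA. Whether lipid binding suffers anything similar is unknown, so test it as follows.

1. Split each preparation, cleave the tag from one half and mock-treat the other. Add a protease site if necessary, and verify complete cleavage.
2. Titrate all four samples with liposomes. As the DNA case requires several probe lengths, it is worth trying a second lipid composition here.
3. For each composition, divide the deletion's apparent dissociation constant by that of the similarly treated intact protein.
4. Keep the tagged data if cleavage leaves both ratios unchanged within error. Otherwise, use the cleaved samples.
5. Image both proteins with GFP at each end in turn. Conflicting images will not reveal which fusion behaves natively.

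Assign lipid binding to the helix only if the defect outlasts the tag, and name the compositions where it does.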